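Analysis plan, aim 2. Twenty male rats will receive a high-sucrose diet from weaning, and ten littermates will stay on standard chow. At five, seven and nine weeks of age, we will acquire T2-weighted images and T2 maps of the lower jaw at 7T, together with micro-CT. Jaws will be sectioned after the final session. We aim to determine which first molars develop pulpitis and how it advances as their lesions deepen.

Brightness confined to a pulp horn will be scored as indistinguishable from normal. Sound horns are routinely bright and look similar under moderate caries, so scoring this as edema would make nearly every control positive.

Micro-CT will stage lesions as reaching middle-third dentin, inner-third dentin or pulp. Five-week scans will be analyzed separately because apices may be open.

Readers will compare adjacent slices with age-matched sound teeth. Brightness extending further through the coronal pulp will be scored as suspected spreading inflammation, and a dark zone at an exposure as suspected severe inflammation.

We will divide the local pulp maximum beneath each lesion by the deep masseter maximum in that slice, checking muscle stability on T2 maps. This ratio will describe darkening only, since inflammation can spread without detectably raising the peak.

These patterns have no established diagnostic accuracy. We will therefore check that held-out sound teeth score negative and compare final scans with CD43 and CD68 staining. Early pulpitis will be determined by histology alone.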